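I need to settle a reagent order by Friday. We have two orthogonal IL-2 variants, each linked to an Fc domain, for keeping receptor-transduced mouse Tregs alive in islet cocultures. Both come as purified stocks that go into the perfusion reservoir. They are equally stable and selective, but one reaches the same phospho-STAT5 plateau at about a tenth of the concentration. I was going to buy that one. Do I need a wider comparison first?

Your choice is reasonable. A wider screen of weak ligands and linkers is needed when cells constitutively express a cytokine fused to its own receptor, since soluble potency can then give the wrong order. Your ligand comes from the reservoir as a separate molecule, so your titration applies.

Buy the potent variant and perfuse a few concentrations near the beginning of its plateau. Include cytokine-free and native IL-2 controls, then adopt the lowest concentration that maintains Treg viability for the full coculture.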